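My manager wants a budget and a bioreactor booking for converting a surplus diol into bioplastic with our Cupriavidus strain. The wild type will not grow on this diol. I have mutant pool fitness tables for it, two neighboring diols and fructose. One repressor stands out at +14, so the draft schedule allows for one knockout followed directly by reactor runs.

When most of a pool cannot grow, even a sluggish mutant earns an enormous score. I therefore cannot book reactors on that +14. Useful growth may require removing a second, weakly enriched repressor whose deletion alone does nothing. I will choose it by strong enrichment on neighboring diols, none on fructose, and a nearby operon supplying complementary steps. My budget will cover both singles and the double in one construction round. The double's benefit is far from established, so the booking will follow growth curves, with a single winning any tie.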